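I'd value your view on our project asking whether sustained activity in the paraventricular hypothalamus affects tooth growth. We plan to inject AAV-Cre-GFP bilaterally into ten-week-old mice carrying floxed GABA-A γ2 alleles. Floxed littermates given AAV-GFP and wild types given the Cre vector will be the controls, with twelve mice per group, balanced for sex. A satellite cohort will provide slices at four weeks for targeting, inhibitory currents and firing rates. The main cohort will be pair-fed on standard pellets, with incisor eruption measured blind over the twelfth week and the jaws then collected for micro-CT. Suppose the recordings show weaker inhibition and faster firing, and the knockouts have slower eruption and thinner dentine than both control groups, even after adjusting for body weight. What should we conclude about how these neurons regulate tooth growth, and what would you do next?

That result would support an effect of γ2 deletion in the targeted region on incisor growth. Your two control groups make surgery, Cre toxicity alone and the floxed allele unlikely explanations, while pair-feeding and weight adjustment argue against simple undernutrition. Altered gnawing could change eruption, but a tooth that merely erupts more slowly has longer to accumulate dentine, so thinner dentine points towards reduced formation.

The weaker link is attributing this to sustained activity. Your recordings come from week four, whereas a mouse incisor replaces itself in roughly six or seven weeks. Most of the tissue you scan will therefore have formed after the last evidence of faster firing. Over that interval, disinhibited neurons could compensate, become dysfunctional or die, and the Cre control would not reveal damage caused by losing inhibition. I cannot say that this is likely, but it could reverse your interpretation, since the same teeth might reflect lost hypothalamic output.

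Even with persistent firing, the effect need not involve a pathway specific to teeth. This vector reaches several neuronal types, including those controlling adrenal and thyroid function. Excess corticosterone or reduced thyroid hormone could plausibly slow eruption and dentine deposition in animals of matched weight. That would be a real mechanism, but a systemic one.

I would conclude that removing γ2-dependent inhibition in this region impairs incisor growth, with the role of sustained firing and the route still open. Next, use the main cohort's week-twelve brains to check targeting and neuronal survival, recording from a subset, and collect blood at a fixed time of day, with minimal handling, for corticosterone and thyroxine. If the neurons are intact and still firing faster, the activity interpretation becomes reasonable, and the hormones will suggest which cell population to target afterwards.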